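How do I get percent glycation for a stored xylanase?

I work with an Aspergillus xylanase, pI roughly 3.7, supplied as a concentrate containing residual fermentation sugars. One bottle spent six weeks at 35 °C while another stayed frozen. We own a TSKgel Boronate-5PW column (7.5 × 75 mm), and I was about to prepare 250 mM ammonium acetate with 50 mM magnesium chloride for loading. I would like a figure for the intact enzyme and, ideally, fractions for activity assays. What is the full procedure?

Change that buffer first, because it can dominate your answer. Adding salt looks reasonable when both enzyme and ligand are negatively charged, but it can make unglycated xylanase bind and be counted as glycated. Repulsion may normally prevent this sticking, although that explanation is untested.

1. Clean up both bottles' contents by size exclusion to remove sugars and UV-absorbing contaminants.
2. Dissolve ammonium acetate at 7.71 g/L (100 mM) and bring it to pH 8.6 with sodium hydroxide. Add no magnesium or other salt.
3. Make the eluent from that buffer plus 72.9 g/L sorbitol (400 mM). Weaker eluent can strand protein and give a low reading.
4. Set 40 °C and 0.8 mL/min. Load for 6 minutes, elute for 10, wash with 100 mM acetic acid for 5, and re-equilibrate.
5. Inject frozen and warmed enzyme in replicate across a range of acetate concentrations. This is the step that matters most. Pick the concentration where the frozen sample binds least while results remain repeatable, which may stop being true below 100 mM.
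6. Try more sorbitol and make sure the bound area has stopped growing.
7. Subtract a blank at 280 nm and calculate bound area/(bound area + flow-through area). Quote this apparent glycated fraction for both bottles.
8. Examine both fractions by intact mass spectrometry, since lower salt reduces binding of warmed enzyme too. Raise the salt only if plenty of glycated enzyme (+162 Da per glucose) runs through. Look also for unglycated forms in the bound peak. A stress-induced −18 Da variant can be retained, and subtracting the frozen value will not correct for it.

If your enzyme is sensitive to alkali, acidify fractions with acetic acid as they emerge. Do not load in acid instead, as binding is lost below about pH 6.5. These numbers come from one enzyme on one column type, so let your own checks settle the final conditions.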